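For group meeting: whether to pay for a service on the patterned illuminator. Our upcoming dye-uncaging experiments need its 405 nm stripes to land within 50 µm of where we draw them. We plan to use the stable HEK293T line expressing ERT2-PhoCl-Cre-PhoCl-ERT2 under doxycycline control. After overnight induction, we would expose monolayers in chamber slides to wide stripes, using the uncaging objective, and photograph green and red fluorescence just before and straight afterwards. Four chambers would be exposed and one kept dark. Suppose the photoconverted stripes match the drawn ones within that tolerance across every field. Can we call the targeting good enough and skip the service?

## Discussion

What I need to know is whether a converted stripe faithfully records where the 405 nm light landed. PhoCl responds to violet light by cleaving its backbone, losing green fluorescence and passing through a red state. That red signal fades as the fragments separate, which would matter for delayed imaging. Here the pictures are taken straight afterwards, and the loss of green provides a second record of the same edge.

Could the mark move? The protein can diffuse within each cell, so a partly illuminated cell may look converted throughout. That blurs the boundary by about one cell width, perhaps 15 to 20 µm, which is inside the tolerance and should not systematically shift a wide stripe. The fragments are far too large to cross gap junctions, and migration is negligible over this interval. Leaky Cre activity or delayed recombination would complicate a downstream reporter, but the measurement here is the photoconversion itself.

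Patchy induction could imitate an edge, except that the before image shows each cell's starting brightness. The dark chamber covers changes caused by handling and imaging. Scattered light or overexposure would tend to widen the stripes, making a good instrument look worse, and I cannot see either bringing misplaced stripes into agreement across every field.

That leaves whether the result carries over to uncaging. The wavelength, illuminator and objective are the same, so the relevant magnification, distortion and chromatic offsets are being tested, and four exposed chambers give a reasonable check of repeatability. Uncaged dye may diffuse away from its stripe, but servicing the illuminator would not change that.

Yes, if the stripes match within 50 µm in every field, I would be confident in telling the group that the targeting is good enough and we can skip the service.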